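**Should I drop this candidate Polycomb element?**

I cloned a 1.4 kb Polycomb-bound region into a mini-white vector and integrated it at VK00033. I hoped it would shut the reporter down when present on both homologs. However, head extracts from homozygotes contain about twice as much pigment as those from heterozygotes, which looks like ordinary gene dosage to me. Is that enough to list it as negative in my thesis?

**Best answer**

No, because you have not measured what the reporter does there without your fragment. Depending on the site, mini-white alone can give far more than twice the pigment in homozygotes. If yours would otherwise rise tenfold, a doubling represents fivefold pairing-sensitive silencing (PSS).

1. Integrate the otherwise identical empty reporter at VK00033. This is the essential step. Until you have that line, report your pigment values and call PSS undetermined.
2. Collect heterozygotes and homozygotes of both lines, matched for age and sex. Measure replicate extractions of 30 to 50 heads so that pale genotypes are readable.
3. For each zygosity, divide control pigment by test pigment. This repression index is above 1 for repression and below 1 for activation.
4. Calculate **PSS score = (test heterozygote / test homozygote) / (control heterozygote / control homozygote)**. A score near 1 means little or no PSS, and one clearly above 1 indicates PSS.
5. Carry through the uncertainty of all four means. For independent measurements with modest errors, the score's relative standard error is approximately the square root of the sum of their squared relative standard errors. Expect poor precision near background.
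6. Report the four pigment values and both indices, since either zygosity can move the score.
7. Cross both lines into a Polycomb mutant background. If repression depends on Polycomb, only the test line should darken. Include transgene homozygotes, because heterozygotes may not respond.
8. Repeat at other sites, each with its own empty reporter. A real element can silence strongly at one site and barely at another. If you later mutate it, use at least two sites with strong PSS and trust the effects that recur.

Evidence on the size of the empty reporter's rise is limited, so do not borrow someone else's value. Your conclusion will concern adult eye reporter output, and function at the native locus needs separate tests.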